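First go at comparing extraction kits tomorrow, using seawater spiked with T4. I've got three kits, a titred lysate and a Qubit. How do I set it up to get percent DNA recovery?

Measure both input and yield with the same Qubit assay. Qubit appears to read T4 DNA roughly threefold low, probably because its glucosylated hydroxymethylcytosines affect the dye. That bias should largely cancel between two Qubit readings, whereas an input based on titre could make recovery look falsely poor.

Run triplicate spiked and unspiked seawater for each kit, plus a blank, keeping sample and elution volumes constant. Percent recovery is 100 times (spiked yield minus unspiked yield), divided by the measured DNA added.

One T4 genome weighs about 0.00018 pg, so 10^9 PFU per extraction supplies roughly 180 ng, comfortable for Qubit dsDNA HS even if it reads low. Use this only to size the spike, since titre also misses noninfectious particles.

To measure the input, treat the lysate with DNase before spiking to remove host DNA, and stop it with EDTA. Digest an aliquot with proteinase K at 56 °C for an hour, then dilute and read it. Avoid boiling, since Qubit needs double-stranded DNA.

If your lysate is too weak for that spike, concentrate it or measure recovery by T4 qPCR on both input and eluates.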